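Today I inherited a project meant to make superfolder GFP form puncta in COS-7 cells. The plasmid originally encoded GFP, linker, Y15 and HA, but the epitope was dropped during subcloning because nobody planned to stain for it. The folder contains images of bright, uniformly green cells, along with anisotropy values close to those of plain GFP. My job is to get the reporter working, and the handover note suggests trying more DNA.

Bright cells with unchanged anisotropy arise when the fusion is made but scarcely assembles, which can happen when Y15 ends the chain. Dropping HA created exactly that arrangement, and more DNA won't alter it. I'll restore HA and also make a version with Y15 at the N-terminus. Support for this fix is limited, so I'll compare all three in equally bright cells, looking for anisotropy to roughly halve. I'm keeping superfolder GFP because its weak dimerization probably helps puncta form. A strict monomer might cluster invisibly.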